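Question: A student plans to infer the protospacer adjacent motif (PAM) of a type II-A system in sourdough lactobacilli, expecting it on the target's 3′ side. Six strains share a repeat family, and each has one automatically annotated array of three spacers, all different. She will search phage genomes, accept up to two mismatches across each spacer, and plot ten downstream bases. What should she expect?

Model answer: The plan depends on software separating constant from variable sequence with only four copies of the constant part. In so small a sample, one or two atypical copies can move the apparent border.

In short type I-B arrays, repeat bases can end up in every spacer, probably because terminal repeats are degenerate. For type II-A this is only a suspicion, but the annotation task is similar. If it occurs, she should expect few hits, since three quarters of the added bases will mismatch. A 3′ addition would also make her downstream window miss some or all of the PAM.

She can settle this beforehand by stacking the eighteen oriented spacers at each end. Varied ends and full-length repeats mean that the boundaries can stand. Several nearly invariant terminal columns indicate a block to return to the repeat. She should cut where variation begins, check the restored repeat against a characterized relative, and search with what remains.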